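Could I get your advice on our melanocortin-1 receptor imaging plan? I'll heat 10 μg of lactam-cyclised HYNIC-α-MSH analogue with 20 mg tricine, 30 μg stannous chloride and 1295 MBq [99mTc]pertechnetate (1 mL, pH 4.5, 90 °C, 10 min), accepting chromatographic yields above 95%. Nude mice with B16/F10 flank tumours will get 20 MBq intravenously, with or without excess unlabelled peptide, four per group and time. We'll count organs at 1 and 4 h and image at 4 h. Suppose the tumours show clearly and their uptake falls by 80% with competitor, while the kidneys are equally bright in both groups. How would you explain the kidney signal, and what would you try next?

The first thing I notice is that tricine is your only coligand. These HYNIC complexes can exchange tricine for groups on plasma proteins, raising background and prolonging tissue retention. Could unstable label explain the kidneys, then? It might contribute, but an 80% block means most of the tumour signal comes from peptide that still binds its receptor. Free pertechnetate would favour the thyroid and stomach, and colloid the liver and spleen, so neither fits.

The competitor is the useful clue. It works in the tumour and leaves the kidneys unchanged, so the renal signal is essentially independent of the melanocortin-1 receptor. That is what I'd expect of a small peptide. It is filtered at the glomerulus, partly reabsorbed by proximal tubule cells, probably through megalin and cubilin, and degraded in lysosomes, where the technetium-bearing fragments stay trapped. Urine in transit may contribute at 1 h, but by 4 h you're mostly seeing retention.

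Next I'd co-inject L-lysine, roughly 15 mg per mouse, or Gelofusine to compete for reabsorption. Compare kidney and tumour uptake per gram with tracer alone at both times. I'd expect a partial fall in the kidneys with the tumour largely preserved, although the response to lysine depends on your peptide's charge. If that isn't enough, try a less positively charged linker or EDDA as coligand, and judge each by its tumour-to-kidney ratio.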